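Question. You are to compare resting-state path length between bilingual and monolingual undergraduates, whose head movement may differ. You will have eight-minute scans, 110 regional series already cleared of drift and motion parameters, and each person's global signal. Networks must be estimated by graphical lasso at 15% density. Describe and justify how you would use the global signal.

Model answer. The decision is whether an unwanted source of variance should pass through a penalty. Anything estimated under a penalty is biased towards zero, so adjustment attempted there may be only partial.

Treating the global signal as a 111th region takes that route. Perhaps because its edges are suppressed, it leaves the dependence of graph metrics on motion unaltered, so a difference in stillness could be attributed to language experience.

I would instead regress the global signal out of every regional series first, which lessens that dependence, and tune graphical lasso to 15% on the residuals. The estimator cannot be trusted to cope unaided, since it is vulnerable to motion at roughly 5–25% density and largely unaffected only beyond that. Because regression can distort group comparisons, I would also analyse unregressed data, and report how path length correlates with mean displacement in both.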